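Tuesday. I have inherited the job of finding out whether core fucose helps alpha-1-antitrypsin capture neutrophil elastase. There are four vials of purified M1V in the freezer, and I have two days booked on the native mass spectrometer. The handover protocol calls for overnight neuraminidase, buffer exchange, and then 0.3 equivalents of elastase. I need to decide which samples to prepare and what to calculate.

The usual route is to digest everything and read the cleaner spectra, but that would erase the effect I am seeking. Core fucose seems to help M1V through the sialylated tips, so it can remain attached while giving no advantage.

I will leave half of each vial untreated and dose both halves identically, in at least three independent experiments. For matching glycoforms, I will divide the monofucosylated complex/free ratio by the non-fucosylated one. I expect a value above one untreated and about one after digestion. Only the untreated half answers my question about intact protein.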